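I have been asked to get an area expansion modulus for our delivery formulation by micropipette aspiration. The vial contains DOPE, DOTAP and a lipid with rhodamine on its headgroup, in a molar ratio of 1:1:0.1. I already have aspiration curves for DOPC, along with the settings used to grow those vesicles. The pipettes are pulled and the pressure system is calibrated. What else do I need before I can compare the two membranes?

I should electroform this formulation at 3 ± 1 °C for three hours, or I will have essentially nothing to aspirate. The rhodamine lipid comes to nearly 5 mol%, so I must treat it as a building material. At that level it favors nonlamellar structures from around room temperature, which is the likely obstacle to swelling. Copying the DOPC run would fail despite the melted chains, even with extra voltage and plasma-treated slides. I will verify the temperature at the chamber itself, then bring the finished vesicles to room temperature for aspiration.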